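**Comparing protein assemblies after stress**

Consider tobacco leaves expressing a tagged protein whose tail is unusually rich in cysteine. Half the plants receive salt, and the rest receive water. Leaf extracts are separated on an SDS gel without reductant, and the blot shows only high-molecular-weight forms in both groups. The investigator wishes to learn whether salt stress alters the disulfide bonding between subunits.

A boat stays at the dock whether it is tied with one rope or five. Likewise, subunits with very different numbers of disulfides can all migrate as oligomers. Cutting every link is no more revealing, since everything becomes monomer. Cutting only some should release the loosely held subunits first, and so expose a difference.

The amount of reductant this takes can be surprising. Although 4% β-mercaptoethanol (about 0.57 M) is ordinarily considered fully reducing, a very cysteine-rich protein may be only partly dissociated by it. The dose must therefore be found by experiment.

Begin by extracting without reductant, using 100 mM N-ethylmaleimide to cap thiols that could otherwise oxidize in the tube. Should the non-reduced samples now contain measurable monomer alongside oligomer, no titration is needed. If they do not, distribute each extract into SDS sample buffers at final β-mercaptoethanol concentrations of 0, 1, 4, 10 and 30%, a reasonable though untested first range. Equalize protein concentration and time in buffer, and heat all tubes alike, for example for ten minutes at 98°C.

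Load watered and salted samples as neighbors at each concentration. Add a ladder, and put a reductant-free negative control between the non-reduced pair and the others, because reductant diffuses sideways. When space is short, sacrifice replicates before intermediate doses. Blot the entire gel with its wells, then divide each lane's oligomer signal by the sum of its monomer, dimer and oligomer signals.

Monomer should grow at the expense of oligomer along the series, and the groups should keep their order wherever a mixture is visible. Choose a concentration giving both forms clearly in the watered sample, and use it on independent preparations. Estimate total expression from the strongest treatment only if it actually dissociates the oligomers.

The result describes resistance to reduction, and so reflects crosslinking indirectly. It does not reveal how much oligomer the living leaf contains. Evidence for the method is still slight, so repeat the titration for each construct and extraction procedure.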